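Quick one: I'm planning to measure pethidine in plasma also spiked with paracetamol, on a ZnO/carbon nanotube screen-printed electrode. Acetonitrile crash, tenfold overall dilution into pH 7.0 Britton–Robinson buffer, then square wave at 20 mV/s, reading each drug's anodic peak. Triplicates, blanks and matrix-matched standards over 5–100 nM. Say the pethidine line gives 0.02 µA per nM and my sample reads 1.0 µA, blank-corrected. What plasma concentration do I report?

Following the pethidine from the plasma, the first place you could lose it is the protein pellet. It is partly protein-bound, but acetonitrile releases bound drug and keeps it in solution, so most should reach the supernatant. Its ester is stable enough for prompt handling at pH 7. Modest losses, along with the effects of residual solvent and plasma on the electrode, are shared by standards spiked before the crash. Only a difference in recovery between sample and standards would bias the result, and that should be small.

At the electrode, paracetamol could add to the pethidine current if their peaks overlapped. However, paracetamol is an easily oxidised aminophenol derivative, appearing at roughly 0.3–0.5 V against Ag/AgCl at this pH, while pethidine's tertiary amine needs roughly 0.7–0.9 V. The gap would have to shrink to about a peak width, roughly 0.1–0.15 V, to merge them. That is unlikely on this surface, and a paracetamol-only plasma blank at your spiking level will show whether any tail reaches the pethidine peak.

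The last step is getting from the measured solution back to plasma. Your current gives 1.0 µA divided by 0.02 µA per nM, or 50 nM, comfortably within the calibration range. I take your 5–100 nM standards to be final concentrations in the diluted solution, so the tenfold dilution must be applied once, and it already includes the acetonitrile. Only if you labelled the standards by their original plasma concentrations would that factor already be built into the slope.

Report 500 nM pethidine in plasma, which is 0.50 µM or about 124 ng/mL as the free base.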